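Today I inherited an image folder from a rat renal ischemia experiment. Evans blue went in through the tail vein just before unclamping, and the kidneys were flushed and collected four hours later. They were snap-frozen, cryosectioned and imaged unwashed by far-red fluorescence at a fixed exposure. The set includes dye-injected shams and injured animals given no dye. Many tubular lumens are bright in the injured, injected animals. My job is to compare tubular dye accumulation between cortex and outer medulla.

These images form because albumin carries Evans blue out of the circulation, and the bound dye emits far-red light when excited. Brightness in a lumen should therefore reflect labeled protein, once I allow for the tissue's own glow.

I remember that dye scoring can miss leak when someone looks for blue color by brightfield in thin paraffin sections. That calls for an albumin antibody. My sections were frozen, never passed through processing solvents, and were read by fluorescence, with signal plainly present in the tubules. That concern does not apply, so I will measure the dye as planned.

First I will code the filenames, check for saturated pixels and outline both zones. I will set a background threshold for each zone from the injured animals without dye, since damaged tubules and casts can autofluoresce. After excluding vessels, folds and edges, I will calculate 100 × tubules above threshold / tubules examined. Finally, I will compare cortex with outer medulla within each rat and show the shams alongside as the baseline.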